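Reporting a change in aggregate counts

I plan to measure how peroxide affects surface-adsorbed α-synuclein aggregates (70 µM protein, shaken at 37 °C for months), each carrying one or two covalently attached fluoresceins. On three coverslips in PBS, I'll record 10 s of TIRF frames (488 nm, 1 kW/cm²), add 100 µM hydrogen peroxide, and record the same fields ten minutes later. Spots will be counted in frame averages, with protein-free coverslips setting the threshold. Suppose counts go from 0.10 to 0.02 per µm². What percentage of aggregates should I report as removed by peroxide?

Going from 0.10 to 0.02 per µm² is an 80% loss of spots, which would mean 80% removal if every remaining aggregate stayed visible.

But can one or two fluoresceins survive the first recording? At 1 kW/cm², each is excited several hundred thousand times a second, and fluorescein typically bleaches after a few tens of thousands of excitations. In plain PBS, that gives a lifetime of very roughly a tenth of a second, against your 10 s exposure. Most labels will be dark before the peroxide arrives, and a bleached aggregate looks just like a missing one. Bleaching could easily account for the whole drop, and neither protein-free coverslips nor replicates would reveal it.

You therefore can't report any percentage as removed from these data. Instead, count fresh, previously unilluminated fields at each time point, using short exposures at lower power, and run matching coverslips that receive PBS alone. Only the loss beyond that control is attributable to peroxide, and staining both sets afterwards with an amyloid dye would confirm that the aggregates have gone.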